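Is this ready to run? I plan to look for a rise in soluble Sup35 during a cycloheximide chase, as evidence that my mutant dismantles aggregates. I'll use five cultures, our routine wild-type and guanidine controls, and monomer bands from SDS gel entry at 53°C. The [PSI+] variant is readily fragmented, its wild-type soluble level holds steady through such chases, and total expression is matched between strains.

Shrinking aggregates could contaminate a centrifuge supernatant, but you are measuring monomer on a gel, so that worry doesn't apply.

You are reading release from a pool that also drains, and drainage can mask a gain. In weak variants, aggregates capture enough monomer to lower the soluble level, so an active mutant may do no more than hold it flat. Requiring a rise misleads when the baseline is falling, though, and yours is level. Beating the starting value and beating wild type amount to the same test.

Go ahead as planned. Divide final by initial soluble signal, and take a reproducible rise that your guanidine control suppresses as evidence of enhanced disassembly.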